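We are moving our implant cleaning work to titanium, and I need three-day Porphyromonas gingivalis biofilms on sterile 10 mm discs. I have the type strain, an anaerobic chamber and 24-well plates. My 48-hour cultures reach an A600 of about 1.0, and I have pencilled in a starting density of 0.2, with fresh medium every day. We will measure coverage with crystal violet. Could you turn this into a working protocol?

Make 0.01 your provisional starting A600, and check it on titanium before preparing a large batch. A heavy inoculum helps this slow anaerobe get going in broth, but on plastic coverslips it can reduce or even prevent biofilm formation. A start of 0.01 establishes well there despite daily feeding. The trend is one laboratory's unquantified observation, and it may not hold on metal.

1. Leave brain heart infusion with hemin and menadione in the chamber for at least 48 hours to reduce.
2. Wash a 48-hour anaerobic culture once in PBS, resuspend it in that medium and read its A600.
3. Calculate stock volume as target A600 × final volume ÷ stock A600. If the washed stock reads 1.0, then 10 mL at 0.01 takes 100 µL of stock and 9.9 mL of medium.
4. Seed discs at 0.003, 0.01, 0.03, 0.1 and 0.3, repeating the series with three independent cultures. Include discs in medium alone.
5. Incubate anaerobically without shaking for 72 hours, exchanging about three-quarters of the medium each day.
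6. Rinse each disc gently once in PBS, move it to a clean well and stain with crystal violet. Subtract the signal from the uninoculated discs.
7. Choose the density that reliably leaves the most stained biomass. Cross-check parallel discs by species-specific qPCR, bearing in mind that dead cells and extracellular DNA also contribute.

If a disc comes out bare, look at its well. Cloudy medium suggests that the bacteria grew without attaching, so try a lower density before a higher one. Clear medium points to failed growth and calls for checking viability and anaerobiosis.

Run the series again whenever you change the surface finish, strain, medium or growth period.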